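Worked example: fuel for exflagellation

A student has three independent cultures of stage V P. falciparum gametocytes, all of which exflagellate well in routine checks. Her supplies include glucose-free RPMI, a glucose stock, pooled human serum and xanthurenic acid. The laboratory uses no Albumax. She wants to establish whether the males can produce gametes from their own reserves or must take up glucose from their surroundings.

The usual way to eliminate serum's glucose is to omit serum, but then even glucose-fed controls exflagellate unpredictably. Retaining the routine 10% also fails, since its 500 µM glucose saturates the response.

She should instead wash and activate in 0.1% serum, using 50 µL per 50 mL, and give one arm 11.1 mM glucose. This trace sustains the fed arm while contributing about 5 µM glucose, a twentieth of the half-maximal concentration. Because serum pools may differ, she should confirm in each culture that fed cells match a glucose-containing, 10% serum control and unfed cells form no centres.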